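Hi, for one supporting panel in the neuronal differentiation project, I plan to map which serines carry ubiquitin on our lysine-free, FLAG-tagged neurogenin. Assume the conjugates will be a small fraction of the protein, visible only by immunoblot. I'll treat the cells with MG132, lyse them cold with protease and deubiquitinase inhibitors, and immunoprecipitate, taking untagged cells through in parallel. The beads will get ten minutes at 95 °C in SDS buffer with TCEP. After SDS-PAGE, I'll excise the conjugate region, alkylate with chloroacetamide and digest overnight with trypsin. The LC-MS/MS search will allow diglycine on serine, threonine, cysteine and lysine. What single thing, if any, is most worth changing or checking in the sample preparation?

Mapping a site requires the ubiquitin to survive lysis, its ester bond to serine to survive elution and electrophoresis, and the diglycine remnant to stay attached until analysis. Cold lysis with inhibitors addresses enzymatic removal. The untagged sample accounts for background binders, and chloroacetamide largely avoids the iodoacetamide adduct that mimics diglycine. Low abundance is a real limitation, which makes any avoidable chemical loss more important.

Boiling is the conspicuous suspect. However, TCEP does not reduce oxyesters, and ten minutes in ordinary sample buffer near pH 6.8 should leave a useful fraction intact. An alkaline resolving gel may cost some more, but that exposure is fairly brief.

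The least secure assumption is that trypsin leaves a stable tag, as it does on lysine. A conventional overnight digest holds the ester near pH 8 at 37 °C for many hours, allowing hydrolysis. Digestion also opens a second route to loss. Cleavage after ubiquitin's Arg74 leaves a glycylglycine ester with a free amino group, which can attack its own ester carbonyl and depart as a cyclic diketopiperazine. This familiar reaction of dipeptide esters regenerates an ordinary serine. A convincing conjugate ladder could therefore yield neurogenin peptides with no trace of modification, whatever the search allows.

Lowering the pH both slows base-catalysed hydrolysis and keeps more of the attacking amine protonated, while shortening the digest limits both reactions. Trypsin is slower under these conditions, but extra enzyme can partly compensate. The actual loss rate for these peptides is unknown, so ranking digestion above boiling is a chemical judgement, but scarce conjugates leave little margin.

The overnight digest is the step most likely to erase the sites and the one most worth changing. Replace it with a digest of roughly two to four hours at pH 6 to 6.5 using more trypsin, ending with immediate acidification and cold extraction for prompt analysis.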